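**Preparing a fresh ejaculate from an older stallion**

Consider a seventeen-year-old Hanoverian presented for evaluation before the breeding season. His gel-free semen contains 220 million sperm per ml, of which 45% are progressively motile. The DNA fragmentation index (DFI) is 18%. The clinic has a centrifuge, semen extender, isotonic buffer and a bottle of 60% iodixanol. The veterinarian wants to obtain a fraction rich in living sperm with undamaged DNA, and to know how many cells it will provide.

The essential boundary is 30% iodixanol (1.163 g/ml), in which most good sperm float and most dead or fragmented sperm sink. Simply catching cells between 20% and 40% fails because almost all sperm, damaged or not, float on 40% (1.215 g/ml). That layer serves only as a cushion.

1. Mix two parts stock with one part isotonic buffer to make 40%, and one part stock with two parts buffer to make 20%.
2. Dilute the semen 1:1 with warm extender. Combine this suspension 1:1 with stock to reach 30%.
3. Place 2 ml of 40% in a 15 ml tube. Gently add 2 ml of semen mixture, followed by 2 ml of 20%.
4. Centrifuge for 20 minutes at 1,000 × g at room temperature.
5. Discard the surface band. Its DFI is low, but its cells are mostly malformed.
6. **Collect the middle band, at the 20%/30% interface.** Leave the damaged cells on the cushion undisturbed.
7. Calculate recovery as band volume multiplied by sperm concentration, divided by total sperm loaded. Here each tube receives 0.5 ml of original semen, or 110 million sperm.

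On the first run, save all three bands and compare their DFI, viability, motility and morphology with those of the starting semen. Damage should be concentrated in the lowest band.

Expect to recover about half the sperm from an ordinary ejaculate. A heavily fragmented one may yield only a fifth, which can call for low-dose deep intrauterine insemination. If few cells are needed, a 25% top layer improves progressive motility at the expense of yield. Merely spinning extended semen over 30% also lowers DFI, but should not be expected to improve morphology or progressive motility.

The evidence for this procedure is limited. Pregnancy rates, frozen semen and whole-ejaculate processing remain untested, so verify the separation for each stallion before relying on it.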